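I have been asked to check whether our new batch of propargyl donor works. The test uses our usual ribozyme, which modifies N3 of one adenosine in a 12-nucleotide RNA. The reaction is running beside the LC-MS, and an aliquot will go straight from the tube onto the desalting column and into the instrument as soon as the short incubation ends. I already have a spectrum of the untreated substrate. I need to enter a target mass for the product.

Propargyl on adenosine N3 makes me think about sample history first. After denaturing gel purification I would enter +28.03 Da, because by then the ring has opened with water and the +56.03 Da formamide has lost its formyl group. Searching such a sample for simple addition could make me reject a good donor.

My aliquot, however, goes directly from the reaction into the instrument. It never passes through that workup, and fresh crude product is expected to have its ring intact. Ordinary addition is the right calculation.

I will take the substrate's neutral mass and add 38.02 Da. For an ion carrying z charges, that puts the product 38.02/z above the matching substrate ion, or about 9.5 m/z units at four charges. I will deconvolute the new spectrum with the settings used for the untreated strand and compare the product signal with the remaining substrate. A clear +38 Da peak that is absent from the control will tell me that the donor is active.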